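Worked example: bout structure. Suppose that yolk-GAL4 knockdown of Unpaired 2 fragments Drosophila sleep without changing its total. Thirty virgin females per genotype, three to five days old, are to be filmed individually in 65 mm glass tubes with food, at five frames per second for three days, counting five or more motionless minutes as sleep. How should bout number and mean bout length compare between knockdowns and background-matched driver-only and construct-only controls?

Total sleep equals the number of bouts multiplied by their mean length. If sleep becomes fragmented while its total stays fixed, these two quantities must move in opposite directions, and for an individual fly they must change by reciprocal factors. The driver suits the animals chosen, since yolk-GAL4 is active in the adult female fat body, including that of virgins.

One possible concern is that narrow tubes affect the genotypes differently, producing a difference peculiar to the apparatus. To account for the result, confinement would have to interrupt rest repeatedly in knockdowns, spare both background-matched controls and leave total sleep unchanged across three days. All flies have the same room to walk and the same access to food, and nothing given suggests such a selective response. Settling after transfer is likely to be brief and shared, so confinement is unlikely to alter the comparison.

The five-minute threshold also deserves a thought, because fragments shorter than this are no longer scored as sleep. If fragmentation pushed most episodes below it, the bout count could fall. That would also remove a substantial amount of scored sleep, contrary to the supposition, and ordinary night-time bouts lasting tens of minutes leave ample room for shortening. Filming at five frames per second is fast enough to resolve the brief movements that separate bouts.

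Knockdowns should therefore show more sleep bouts and a shorter mean bout length than both the driver-only and construct-only controls, which should resemble each other. As a purely illustrative example, 600 minutes of daily sleep might be divided into 20 bouts averaging 30 minutes in a control and 30 bouts averaging 20 minutes in a knockdown.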